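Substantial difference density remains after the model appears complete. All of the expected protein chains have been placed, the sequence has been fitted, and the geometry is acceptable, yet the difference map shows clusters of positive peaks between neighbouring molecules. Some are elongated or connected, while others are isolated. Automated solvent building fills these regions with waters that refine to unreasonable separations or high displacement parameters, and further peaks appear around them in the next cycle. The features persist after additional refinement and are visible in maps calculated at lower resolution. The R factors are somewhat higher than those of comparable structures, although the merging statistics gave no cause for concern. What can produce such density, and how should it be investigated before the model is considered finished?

The leading suspect is an additional protein molecule, present at partial occupancy or in more than one position. That would explain connected density that survives at low resolution, waters that crowd together, and raised R factors despite good merging statistics. The expected number of chains is only an estimate.

Begin by deleting the suspect waters, refining and recalculating the maps. Because the bulk-solvent correction can flatten weak features, also calculate a polder map or exclude the region from the solvent mask. View a large volume with symmetry mates displayed, at about 2 to 2.5 sigma in the difference map, and consider these causes in order.

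- An extra chain appears as helices or strands in a protein-sized gap, often where the packing lacks contacts. Search with a refined chain by molecular replacement or density fitting, keeping the existing model fixed. Refine it with reference restraints and one group occupancy, starting near 0.5.
- Crystallization components or unbuilt termini give smaller, local features. PEG forms winding tubes, ions give compact peaks, and tags connect to a chain end. Check the recipe and an anomalous difference map, then build what fits chemically.
- Incorrect symmetry or twinning can leave misleading density. Run Xtriage, reprocess in P1 if coverage allows, and compare subgroups with Zanuda. Suspect this especially if an extra chain overlaps its own symmetry mate, although true disorder can do the same.
- A lattice translocation defect produces a shifted ghost of the existing model. Look for streaked reflections on the frames and a native Patterson peak implying impossible overlap. Correct the intensities or model the displaced copy.

Accept an interpretation if it lowers Rfree, clears the difference peaks and makes sensible contacts. For an extra chain, omit a helix from the search model and check that its density returns. Add waters last. If nothing fits, examine a second crystal, and leave any unexplained density unfilled and described in the deposition.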